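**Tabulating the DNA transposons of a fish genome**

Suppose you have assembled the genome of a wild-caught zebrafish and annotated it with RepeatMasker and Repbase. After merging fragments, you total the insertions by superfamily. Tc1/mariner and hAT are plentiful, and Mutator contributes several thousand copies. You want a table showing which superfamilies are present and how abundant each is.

Validate each family before counting it. Hits inherit the library's label, so one misclassified consensus misassigns all its copies, whatever the score cutoff. Repbase's zebrafish Mutator entries have lacked transposase support, so check your release. Translate each consensus in six frames and align it with trusted catalytic DDE domains, excluding the entries under test. Count families whose three catalytic residues and surrounding blocks align, plus nonautonomous relatives sharing their termini and target site duplications. If none pass, write "none confirmed" and footnote the raw count. This does not prove absence.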